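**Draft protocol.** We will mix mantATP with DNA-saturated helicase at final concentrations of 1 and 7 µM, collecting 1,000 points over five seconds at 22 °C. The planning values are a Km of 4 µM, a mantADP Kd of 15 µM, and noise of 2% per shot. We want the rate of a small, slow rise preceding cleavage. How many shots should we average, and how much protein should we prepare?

**Comments.** The shot count depends on an amplitude that is the net result of several processes. When such processes oppose each other, replication merely measures their near-cancellation more precisely. Bees can reproducibly spend equal time in two lights while mostly entering one first, probably because they linger in the other.

Here conformational brightening competes with dimming from the two-thirds of mantADP that ends up free. If cleavage and release are quick, both follow one rate, and you could exhaust your protein on a step that seems not to exist. The low Km offers no protection. Settle the analog before the budget:

1. Measure each candidate diphosphate's kon and koff on helicase-DNA, confirming koff by an unlabeled ADP chase.
2. Select a fast-binding, cleavable analog with a product Kd well below your highest practical enzyme concentration. A tenfold margin retains about 91%.
3. Pilot it with at least fivefold excess enzyme, and calculate shots and protein from that amplitude.
4. Reserve protein for quench-flow and for ATPγS with the same label. If fluorescence and cleavage rates agree, look for the rise while ATPγS hydrolysis is negligible before calling it a pre-cleavage step.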